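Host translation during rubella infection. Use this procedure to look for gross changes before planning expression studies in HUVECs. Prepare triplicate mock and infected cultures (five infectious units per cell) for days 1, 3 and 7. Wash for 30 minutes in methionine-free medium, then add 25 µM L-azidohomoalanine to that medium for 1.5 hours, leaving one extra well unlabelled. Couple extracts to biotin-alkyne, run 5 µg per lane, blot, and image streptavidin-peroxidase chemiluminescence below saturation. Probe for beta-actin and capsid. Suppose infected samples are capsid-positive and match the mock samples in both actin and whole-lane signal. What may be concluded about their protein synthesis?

Rubella infection causes no gross shutoff of protein synthesis in these HUVECs on days 1, 3 or 7. Matching actin supports equal loading, capsid confirms infection, and five infectious units per cell should reach most cells.

Insensitivity of the non-radioactive label is not a realistic explanation. Azidohomoalanine marks only protein made during the pulse, biotin detection readily reveals it, and the unlabelled well shows how much signal is background. With imaging below saturation, a substantial shutoff would visibly fade the whole lane. Small changes or effects on individual proteins lie below the resolution of this screen, but expression studies can proceed without allowing for a global translational block.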